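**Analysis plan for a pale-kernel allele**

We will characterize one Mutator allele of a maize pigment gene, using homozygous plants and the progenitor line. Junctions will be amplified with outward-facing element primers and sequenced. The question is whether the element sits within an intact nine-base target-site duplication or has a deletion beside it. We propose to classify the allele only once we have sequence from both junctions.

Requiring both junctions is costly when cataloguing insertions from pooled nested-PCR libraries, where about a quarter of Mutator sites are one-ended. Here, however, the question concerns the sequence on both sides of one element, and one end cannot reveal the other.

We will align both flanks to the progenitor sequence and look for the nine-base repeat and any missing bases. An unrecovered end will not count as evidence of deletion, and we will pursue it with gene-specific primers farther out. We will classify the allele when both junctions are in hand.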